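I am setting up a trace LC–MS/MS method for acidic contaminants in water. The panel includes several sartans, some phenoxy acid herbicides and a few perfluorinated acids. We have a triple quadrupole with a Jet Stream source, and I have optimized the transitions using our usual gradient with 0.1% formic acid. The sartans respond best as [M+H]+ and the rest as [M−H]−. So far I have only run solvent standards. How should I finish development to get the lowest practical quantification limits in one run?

Your peak areas arise from the fraction of each analyte that becomes gas-phase ions, and that fraction depends on the mobile phase additive. Formic acid seems natural for protonated ions, but on a Jet Stream source, most sartans can give about ten times more [M+H]+ signal with 1 mM ammonium fluoride. Keeping the acid could cost about 90% of their attainable response, so settle the additive first.

1. Prepare mobile phase with 1 mM ammonium fluoride in place of the formic acid, and test both polarities.
2. Make a mixed standard at about 5–10 ng/mL for 2 µL injections. It must remain in the linear range after a rise of tenfold or more, because saturation would conceal the gain.
3. Inject replicates with each additive, flushing thoroughly between them. Widen the acquisition windows, since retention moves with pH.
4. For every compound, divide the mean area with fluoride by the mean area with formic acid.
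5. Let the strongly affected compounds decide. Expect your herbicides and perfluorinated acids to change by only a few tens of percent. They can be acquired in negative mode in the same run as the positive-mode sartans.
6. Run a dilution series to find where each weaker transition has a signal-to-noise ratio of 10. This confirms whether the larger peaks actually improve your limits.
7. Check real extracts by calculating 100 × (spiked extract area − unspiked extract area) / solvent standard area, aiming for 80–120%. Dirty samples can be loaded at neutral pH onto a mixed-mode weak anion exchanger, washed with methanol and eluted with ammoniated methanol. Keep labeled surrogates, because some suppression can survive cleanup.

The tenfold estimate rests on limited evidence from one source design, and some sartans may gain less. Base your final choice on your own ratios and limits.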